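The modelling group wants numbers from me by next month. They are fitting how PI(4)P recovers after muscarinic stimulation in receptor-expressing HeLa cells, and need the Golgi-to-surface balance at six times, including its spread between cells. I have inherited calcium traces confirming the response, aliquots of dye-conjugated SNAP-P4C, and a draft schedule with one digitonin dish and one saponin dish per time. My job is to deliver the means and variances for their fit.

The variance is what decides the design. The spread of a ratio depends on how its numerator and denominator vary together, and separate dishes cannot tell me that. I would be handing the modellers a guess.

Do I actually need separate dishes? The two-detergent rule belongs to antibody staining. With recombinant P4C, warm fixation followed by saponin on ice reveals surface, Golgi and endosomal pools at once. I can therefore get a real ratio from every cell.

At each time I'll stop the response with 37°C fixative (4% paraformaldehyde, 0.2% glutaraldehyde, PBS) and leave it at room temperature for 20 minutes. After rinsing twice, I'll give a 20-minute quench in 50 mM ammonium chloride in PBS. Everything then moves to ice for a cold wash in pH 7.2 buffer made of 10 mM PIPES, 10 mM NaCl and 1 mM MgCl₂. Staining takes 45–60 minutes on ice in the same buffer with 5% BSA, 0.5% saponin and 500 nM probe. I'll finish with three cold washes, 2% paraformaldehyde for 10 minutes cold and 10 at room temperature, a quench, a rinse and mounting. I don't know which details are essential, so I'll keep them all.

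Markers will define the three compartments. For each cell I'll subtract background, divide the Golgi mean by the surface mean, and then calculate each time point's mean and variance. Ratios become unstable when surface signal nears background, so I'll supply both intensities too.

This stain has little quantitative validation. Before the time course, I'll try inhibitors individually at 100 nM for 30 minutes. GSK-A1 ought to raise my ratio, PI4KIIIβ-IN-10 ought to lower it, and PI-273 ought to dim endosomes and part of the Golgi. Low-expressing GFP-P4C cells, viewed alive and after staining, will test preservation. The model must treat my values as a relative index of unoccupied lipid.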